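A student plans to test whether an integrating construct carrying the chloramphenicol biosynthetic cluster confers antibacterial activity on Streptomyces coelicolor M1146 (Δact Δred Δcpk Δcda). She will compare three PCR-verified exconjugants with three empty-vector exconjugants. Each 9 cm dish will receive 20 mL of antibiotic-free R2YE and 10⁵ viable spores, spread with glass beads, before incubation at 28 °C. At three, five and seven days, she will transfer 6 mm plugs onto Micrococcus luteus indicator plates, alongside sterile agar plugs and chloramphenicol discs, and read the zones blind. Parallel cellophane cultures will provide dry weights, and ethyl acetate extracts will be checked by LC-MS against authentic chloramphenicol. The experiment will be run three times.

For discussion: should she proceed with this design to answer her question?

An inhibition zone answers this question only if it can be attributed to the added cluster. The host's own antibiotics are the obvious alternative, but M1146 lacks the actinorhodin, prodiginine, coelimycin and calcium-dependent antibiotic pathways. Any remaining activity, or any effect of occupying the integration site, should also appear in the empty-vector exconjugants.

The plugs could carry something else that inhibits Micrococcus luteus. Selection antibiotic would be a concern, but the production medium contains none. R2YE is rich in sucrose and salts, and sterile plugs test their effect. Those plugs do not reproduce the pH shifts or nutrient depletion caused by growth, but the empty-vector plugs do, provided that the strains grow similarly.

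Growth might differ if the cluster imposes a burden or chloramphenicol inhibits its producer. However, S. coelicolor has some intrinsic chloramphenicol tolerance, and the cluster normally includes export functions. Equal viable inocula and agar volumes give matched starting conditions, dry weights would reveal a substantial defect, and three sampling days allow for delayed production. Growth on cellophane is not identical to growth directly on agar, which would matter for a precise yield per milligram but hardly affects whether activity is present.

Similarly, a paper disc and an agar plug release chloramphenicol differently, so equal zones need not mean equal amounts. Here the discs only need to show that the indicator is susceptible. Identity is addressed separately, since chloramphenicol extracts well into ethyl acetate and can be matched to the authentic standard by retention time and its distinctive two-chlorine isotope pattern. LC-MS would also help distinguish absent production from production too low to give a zone.

She should proceed as planned. The risk of a misleading comparison appears low, and confidence in the design is high. Zones from the cluster-bearing strains, absent or clearly smaller with the empty vector and accompanied by chloramphenicol in the extracts, would be strong evidence that the construct confers antibacterial activity under these conditions.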